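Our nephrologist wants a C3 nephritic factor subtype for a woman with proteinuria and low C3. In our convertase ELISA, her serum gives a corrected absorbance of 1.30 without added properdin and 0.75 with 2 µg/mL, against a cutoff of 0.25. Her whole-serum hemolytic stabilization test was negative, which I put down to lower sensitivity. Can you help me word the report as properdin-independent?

Calling persistent ELISA positivity "independent" is customary, but properdin-inhibited antibodies often stay positive too. One could also explain her negative hemolytic test. Report the absorbances with the subtype undetermined.

Repeat the hemolytic time course on an equal mixture of her serum and normal serum, with and without Salp20 (6.25 µg/mL of undiluted serum) to block properdin. Use separate donor cutoffs, scoring when each control reaches background. Activity only with Salp20 indicates the inhibited type, while independence requires activity both ways. Back this up with an ELISA properdin titration against functionally typed samples.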